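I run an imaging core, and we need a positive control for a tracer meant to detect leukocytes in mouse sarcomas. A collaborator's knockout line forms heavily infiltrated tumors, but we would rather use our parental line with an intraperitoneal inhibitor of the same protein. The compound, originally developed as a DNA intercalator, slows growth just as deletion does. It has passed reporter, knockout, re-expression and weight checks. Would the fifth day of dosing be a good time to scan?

Day five is sensible, but your positive control could turn out dimmer than vehicle. Intercalators can injure dividing cells, and this one will reach leukocyte precursors that the knockout leaves untouched. None of those checks counts immune cells. With acriflavine, for instance, tumor leukocytes can fall by about half, whereas removing Ago2 from the cancer cells increases them. That may not carry over to sarcoma, since the evidence is sparse and conflicting, so verify it independently of your tracer.

Start by listing the compound's other activities. Then weigh and dissociate tumors on day five and at a later point, and count CD45+ cells and subsets per milligram. Follow any drop into blood, spleen and drug-treated knockout tumors.

Alongside this, run compound versus vehicle and knockout versus parental in intact and Rag2-deficient mice. Express each mean volume as a fraction of its control, and test the intervention-by-host interaction using log volumes. A benefit that disappears in deficient mice requires adaptive immunity.

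Unless the compound mirrors deletion in both that requirement and the direction of the counts, borrow the knockout line.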